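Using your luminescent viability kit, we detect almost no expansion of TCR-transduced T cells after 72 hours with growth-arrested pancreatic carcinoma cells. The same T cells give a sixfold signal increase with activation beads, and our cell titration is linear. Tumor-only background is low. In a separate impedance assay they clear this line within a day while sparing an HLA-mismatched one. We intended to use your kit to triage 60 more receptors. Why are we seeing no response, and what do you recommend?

Most likely your T cells recognize and kill this line without expanding much. Your controls show the kit is working. Beads supply strong costimulation, whereas pancreatic tumor cells often provide little and can be suppressive. Division may also be offset by T cell death.

We wouldn't triage on expansion against tumor alone, as you could discard good killers.

- Rank the 60 by impedance killing at three ratios, such as 5:1, 1:1 and 1:5, matching transduced cell numbers and including mismatched targets and untransduced cells.
- If capacity is limited, screen first by overnight interferon gamma or CD137.
- Growth-arrested antigen-presenting cells sharing the tumor's HLA may stimulate better, provided they display the antigen. Check with your known killer, then screen against both stimulators and confirm hits from either by killing.
- If expansion matters, test finalists by dye dilution at day five, with and without 10 to 20 IU/mL IL-2. Rescue suggests insufficient support, while division without higher counts suggests death.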